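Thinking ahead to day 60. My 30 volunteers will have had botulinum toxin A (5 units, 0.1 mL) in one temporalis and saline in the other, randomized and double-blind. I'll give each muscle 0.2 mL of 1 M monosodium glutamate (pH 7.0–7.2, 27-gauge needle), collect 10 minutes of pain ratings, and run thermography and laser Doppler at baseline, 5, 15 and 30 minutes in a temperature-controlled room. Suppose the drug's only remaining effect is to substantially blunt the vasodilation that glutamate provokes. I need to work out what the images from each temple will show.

Laser Doppler reports superficial blood flow, while thermography records the slower skin warming that follows increased perfusion. Glutamate excites muscle nociceptors, which release vasodilator peptides, and the temporalis is shallow enough for the response to appear at the overlying skin.

The needle and 0.2 mL of fluid could cause some flushing themselves. To hide the drug effect, that would have to dominate the response, but a 27-gauge puncture and so small a volume are minor, brief stimuli beside 1 M glutamate. Both temples also receive identical injections, so the mechanical contribution cannot create a difference between them.

I expect symmetrical baseline images. The saline-pretreated temple should develop a clear patch of increased perfusion and warmth, with flow probably highest at 5 minutes and temperature at 5 to 15, both fading by 30. The toxin-pretreated temple should show a fainter, smaller patch, looking cooler than its partner while remaining at or above its own baseline. Pain ratings should match. I'll compare changes from baseline between sides within each volunteer.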